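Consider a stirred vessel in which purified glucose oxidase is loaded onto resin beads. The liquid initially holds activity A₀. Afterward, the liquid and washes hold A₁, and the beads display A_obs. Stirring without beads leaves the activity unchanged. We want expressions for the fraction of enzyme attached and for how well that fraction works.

Activity equals protein mass P times specific activity a, so

A₀ − A₁ = P₀a₀ − P₁a₁ = (P₀ − P₁)a₀ + P₁(a₀ − a₁).

The first term represents binding. The second represents dissolved enzyme inactivated during stirring with beads, which a bead-free control cannot exclude. If the terms are equal, attributing both to binding doubles yield and halves effectiveness.

To isolate the first, measure protein before loading and in the liquid plus washes, blanking with buffer stirred with beads. Provided nothing precipitates, yield = (P₀ − P₁)/P₀ and effectiveness = A_obs/[(P₀ − P₁)a₀].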